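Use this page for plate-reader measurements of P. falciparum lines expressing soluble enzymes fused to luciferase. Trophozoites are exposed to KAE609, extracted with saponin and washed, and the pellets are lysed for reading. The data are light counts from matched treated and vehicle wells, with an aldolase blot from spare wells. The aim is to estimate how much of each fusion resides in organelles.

1. Use synchronized 30–34 h parasites, normal-sodium medium and saponin validated for drug-dependent aldolase release, or extraction may fail.
2. Give 0, 100 nM and 1 µM KAE609 for 2 h, then 0.05% saponin. Lower doses can clear aldolase yet strand cytosolic fusion, whose light looks organellar.
3. Divide background-subtracted 1 µM counts by vehicle counts, matching parasite recovery. If retention is still declining, extend the series, because cytosol may remain.
4. Require a leaderless fusion to clear and luminal markers to stay, because this dose rests on one enzyme's isoforms.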